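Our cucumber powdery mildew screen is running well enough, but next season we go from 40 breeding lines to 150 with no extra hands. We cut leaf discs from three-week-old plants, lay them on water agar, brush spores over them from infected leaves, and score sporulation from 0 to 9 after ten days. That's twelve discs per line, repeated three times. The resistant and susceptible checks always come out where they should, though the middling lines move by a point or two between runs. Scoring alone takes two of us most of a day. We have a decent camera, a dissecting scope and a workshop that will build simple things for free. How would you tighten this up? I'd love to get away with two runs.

I'd have the workshop build a settling tower, since uneven brushing is the likeliest source of your wobble. A tube about a metre tall, wide enough for a batch of plates, will do. Puff spores in at the top, allow five to ten minutes to settle, and count them on an agar slide. Start around 5 per square millimetre, then hold the dose constant. Shake the source leaves a day beforehand so the spores are fresh.

Ask for a camera stand too, with fixed, low-angle lighting. Photograph labelled plates at day ten, lids off and exposure locked, and measure percentage white area with a Fiji macro or ilastik. Keep the scope for doubtful discs, as cameras miss sparse sporulation.

Drop to eight discs per line, two from the same leaf position on each of four plants. That makes 1,200 per run. Spread each line across plates and tower loads, with both checks and a middling line in every load so you can correct for batch differences.

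Two runs should be enough, as a point or two of movement is normal. Test that today by reranking your existing data using each pair of runs. If you'd keep the same lines, reserve the third for those near your cutoff. Before scaling up, try the tower and camera on ten familiar lines, scoring by eye alongside.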